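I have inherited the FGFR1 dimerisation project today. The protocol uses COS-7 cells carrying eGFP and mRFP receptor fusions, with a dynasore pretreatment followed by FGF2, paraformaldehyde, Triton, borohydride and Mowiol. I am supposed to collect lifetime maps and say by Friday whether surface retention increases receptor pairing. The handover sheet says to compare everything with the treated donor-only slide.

What else could shorten my lifetimes? Dynasore is fluorescent across both channels, and none of those steps guarantees its removal. Spread through Mowiol, it could drag 2 ns below 1 ns and pass for extensive pairing. The treated reference won't rescue me, since expression and quenching change the drug's photon share.

I don't know how much our washes leave, so I'll begin with cell-free, untransfected and donor-only slides, drug against vehicle, viewed unmasked. I'll also check red-channel anisotropy under polarised eGFP excitation, where true pairing should give a decrease. If the drug contributes appreciably, I'll propose dominant-negative dynamin.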